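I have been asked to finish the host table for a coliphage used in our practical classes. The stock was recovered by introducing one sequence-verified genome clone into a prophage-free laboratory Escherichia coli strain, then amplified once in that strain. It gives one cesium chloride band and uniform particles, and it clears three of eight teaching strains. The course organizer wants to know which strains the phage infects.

My first question is whether I can attach these results to one phage. With an isolate from water or soil, the band and the micrographs would not settle that. Such a sample starts with many phages, and two with similar shape and density can remain together even through repeated plaque picking. I would then credit the clearing to the stock until I had assembled its reads de novo and followed any multiple genomes through fresh plaques by specific PCR.

This stock, however, began as one verified clone. There was no environmental companion to carry along, and the propagation strain has no prophage to contribute. Its origin establishes what it contains, so I can go ahead with an ordinary host range assay.

1. I will grow all eight strains to exponential phase and pour soft agar lawns under the same conditions, including the propagation strain as the reference.
2. I will make tenfold dilutions of the stock and spot the series on each lawn, alongside a buffer control.
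3. Wherever there is clearing, I will plate suitable dilutions and look for individual plaques. A zone that appears only with concentrated lysate can reflect killing without phage multiplication.
4. I will calculate each titer as the plaque count divided by the product of the plated volume in milliliters and the dilution, expressed as a fraction. Efficiency of plating is the titer on the test strain divided by the titer on the reference.
5. I will repeat this with independent cultures, and resolve any doubtful strain by checking whether the titer rises above the input in liquid culture.

The organizer will get a table under the phage's name, listing productive hosts and their plating efficiencies. Strains that clear without supporting growth will be marked separately.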